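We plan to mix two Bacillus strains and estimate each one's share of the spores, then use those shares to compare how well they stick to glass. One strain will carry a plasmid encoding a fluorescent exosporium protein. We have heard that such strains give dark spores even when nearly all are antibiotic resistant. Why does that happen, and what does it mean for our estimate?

Integrate one chromosomal copy, which is dimmer but labels most spores, and count the labeled fraction p in the pure strain. If that strain forms share s of a mixture, the glowing share is f = sp, so s = f/p, assuming p carries over. Substituting marker retention for p assumes that resistant spores glow. That step fails: resistance reflects the spore's DNA, while its mother cell supplies the label. Why spores stay dark is unknown; scarce plasmid in some mother cells or poor assembly at high dosage might contribute. Calculate both strains' shares using the counted p.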